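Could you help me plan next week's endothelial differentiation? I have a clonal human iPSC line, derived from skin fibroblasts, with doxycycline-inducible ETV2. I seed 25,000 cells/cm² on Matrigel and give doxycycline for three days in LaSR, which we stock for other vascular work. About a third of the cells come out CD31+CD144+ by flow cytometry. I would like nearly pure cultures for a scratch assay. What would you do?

Change the medium first. LaSR can leave most cells unconverted, and it contains insulin, which lowers purity during ETV2 induction. Seed 100,000–300,000 cells/cm² in mTeSR with ROCK inhibitor. The next day, give the nearly confluent monolayer plain, insulin-free DMEM/F12 with only 1 µg/mL doxycycline for three days. Expect purity above 90%, and accept some cell loss. Recover numbers afterward on collagen IV in human endothelial serum-free medium with 2% B-27 and 20 ng/mL FGF2. Results are mixed between labs, so check against an equally dense LaSR well.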